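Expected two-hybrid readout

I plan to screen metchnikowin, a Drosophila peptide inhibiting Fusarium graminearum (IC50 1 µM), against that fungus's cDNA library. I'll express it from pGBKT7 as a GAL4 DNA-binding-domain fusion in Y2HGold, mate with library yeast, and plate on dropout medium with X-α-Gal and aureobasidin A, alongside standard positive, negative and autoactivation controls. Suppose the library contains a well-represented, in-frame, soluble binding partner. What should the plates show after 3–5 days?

Let's follow the bait from plasmid to colony. Assuming we clone the mature peptide without its secretion signal, it is made in the cytosol attached to the much larger GAL4 domain and carried into the nucleus. Metchnikowin is short, proline-rich and has no disulfides, so the reducing interior shouldn't spoil it.

Could it poison the host on the way? Yeast is an ascomycete too, and the bait would hide interactions if it seriously impaired growth or mating. But the 1 µM IC50 describes free peptide applied to a different fungus. Here it is tethered, largely nuclear and poorly placed to reach the cell wall or mitochondrial interior, so severe toxicity is unlikely. We would also notice it before screening, as small or scarce bait colonies beside empty pGBKT7 on medium lacking tryptophan.

Could the fusion bury the binding surface? That is possible with a small peptide, but the linker should leave it reasonably exposed. Our partner is soluble, in frame and well represented, so it should reach the nucleus in plenty of diploids. Binding then switches on AUR1-C for aureobasidin resistance and MEL1, whose secreted product turns X-α-Gal blue.

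After 3–5 days we should therefore see blue, aureobasidin-resistant colonies carrying the partner, while most diploids fail to grow. The positive control should grow blue, and the negative and autoactivation controls should not grow under that selection. We then restreak on quadruple dropout, sequence the prey and retest it against bait and empty vector to remove incidental positives.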